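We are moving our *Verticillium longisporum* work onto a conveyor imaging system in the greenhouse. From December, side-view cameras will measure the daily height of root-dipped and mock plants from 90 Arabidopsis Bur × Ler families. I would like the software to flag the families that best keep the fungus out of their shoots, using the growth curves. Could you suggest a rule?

Base the flag on a fungal assay. In winter, heavily colonised Bur × Ler families tend to lose less height, and more precise imaging cannot change that. Development time probably links the two, since slow families carry less fungus yet are more stunted. Let the cameras supply inoculated height divided by mock height, and note days to maturity in mocks. When the first siliques mature, plate shoot tips and calculate the percentage with outgrowth. Unless that percentage climbs strongly with stunting in this run, flag the families with the fewest positive tips.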